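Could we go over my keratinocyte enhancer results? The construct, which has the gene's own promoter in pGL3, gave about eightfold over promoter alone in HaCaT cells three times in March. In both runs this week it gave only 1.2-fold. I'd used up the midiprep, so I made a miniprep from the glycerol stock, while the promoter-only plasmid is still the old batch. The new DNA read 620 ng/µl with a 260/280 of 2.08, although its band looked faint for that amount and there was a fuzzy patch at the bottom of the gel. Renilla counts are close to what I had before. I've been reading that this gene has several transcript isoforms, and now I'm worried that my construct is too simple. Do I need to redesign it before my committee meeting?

No, you don't need to redesign it. The likeliest problem is RNA in the new miniprep. The fuzzy patch, the 260/280 of 2.08 and the faint band all suggest that RNA is inflating the reading, so you transfected much less enhancer plasmid than you thought. Renilla is on a separate plasmid, so it wouldn't correct for that. Isoforms can't explain why the same construct worked three times in March.

You can check today by measuring both plasmids with a DNA-specific dye assay such as Qubit, or by running supposedly equal amounts of linearised DNA side by side. Include a diagnostic digest to confirm that the enhancer is still there.

Then streak the glycerol stock, pick a single colony and make fresh midipreps of both constructs in parallel, preferably endotoxin-free. Make sure the resuspension buffer contains fresh RNase A, since missing or old RNase is the usual cause. Repeat the assay with equal, dye-quantified amounts, including the old promoter-only batch as a link to March. If it's still flat, sequence the whole plasmid and thaw earlier-passage HaCaT cells, matching the confluence and calcium you used before, as both affect differentiation.

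For the committee, show the three March experiments, and explain that this week's runs used a suspect prep that you're replacing.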